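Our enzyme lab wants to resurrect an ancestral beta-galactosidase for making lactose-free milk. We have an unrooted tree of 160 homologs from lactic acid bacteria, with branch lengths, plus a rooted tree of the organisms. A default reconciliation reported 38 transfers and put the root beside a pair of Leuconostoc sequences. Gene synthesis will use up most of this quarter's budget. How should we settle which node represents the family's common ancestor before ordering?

Re-estimate the root before ordering. You have about 0.24 transfers per leaf, enough to make reconciliation unreliable, and heavy transfer tends to produce just such a root next to a few tips.

Use minimal ancestor deviation (MAD). At each possible root, take every pair of sequences i and j, find their ancestor a, and evaluate 2d(a,i)/d(i,j) − 1, with d measured along branches. Select the position giving the smallest root mean square. Transfer and reconstruction mistakes disturb this criterion much less.

Now reconcile with that root fixed. Only if transfers fall to around 0.05 per leaf (eight events, or sixteen for an almost error-free tree) should parsimony choose the root. In that case charge 1 per loss, 2 per duplication and 5 per transfer. A charge of 5 roots better than 3 even in mobile families, but at your present count MAD is still preferable.

A reconciliation score a few percent above the minimum is no reason to abandon MAD. Strong rate differences are a real concern, so inspect unusually long branches before choosing your node.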